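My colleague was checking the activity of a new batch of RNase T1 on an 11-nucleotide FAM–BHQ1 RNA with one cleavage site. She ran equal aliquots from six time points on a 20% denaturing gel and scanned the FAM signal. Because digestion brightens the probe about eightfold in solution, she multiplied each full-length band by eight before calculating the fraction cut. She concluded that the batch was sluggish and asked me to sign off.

The multiplier needs replacing before we judge the enzyme. Eight describes the probe in a tube. Electrophoresis under denaturing conditions can remove most BHQ1 quenching, likely by modifying the dye, so that product outshines intact RNA by less than twofold. In that case, her spreadsheet would report a half-finished reaction as less than a fifth finished.

She can test this on the existing scan. With P and S as the background-subtracted product and full-length signals, she should plot P + 8 × S against time. Equal aliquots should give a flat line. A downward slope points to an excessive multiplier, unless RNA is being lost.

Next, she should run undigested and exhaustively digested probe in equimolar amounts on the same kind of gel and scan before staining. Dividing the digested signal by the undigested signal gives f, and every time point can be recalculated as P/(P + f × S). The effect has not been characterized broadly enough to borrow someone else's value. I would reassess the batch once she has hers.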